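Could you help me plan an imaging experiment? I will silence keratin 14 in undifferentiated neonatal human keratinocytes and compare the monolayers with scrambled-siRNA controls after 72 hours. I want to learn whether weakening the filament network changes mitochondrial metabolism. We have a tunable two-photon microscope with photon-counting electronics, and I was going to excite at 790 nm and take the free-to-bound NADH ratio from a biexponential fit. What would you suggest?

Make oxygen consumption your deciding measurement, and move the imaging to a shorter wavelength chosen from an excitation series. Silencing keratin 14 shortens mean lifetime in the NADH channel even at 725–750 nm. That might reflect altered metabolism or simply less keratin fluorescence, and the images cannot separate the two.

Your proposed 790 nm adds a further difficulty. Lifetime in these cells is about one and a half times as long at 810 nm as at 725 nm. Keratin emits in the same band with a lifetime near 1.5 ns, so it probably enters the fit as bound NADH while leaving the residuals looking fine.

1. Plate silenced and control cells for both imaging and respirometry, and verify the knockdown. Add dermal fibroblasts for imaging, using one buffer throughout.
2. Follow the same fields through 725, 750, 780 and 810 nm. Hold power and pulse width constant at the sample, and aim for similar photon counts.
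3. Reacquire 725 nm at the end. If it disagrees with the first image, suspect photodamage and redo the series more gently.
4. Compare amplitude-weighted mean lifetimes. An upward trend seen only in keratinocytes shows that they are affected, but does not prove that keratin is responsible. A trend shared with fibroblasts, or a level reading near 1.5 ns, resolves nothing, so presume interference. Short, level readings would ordinarily allow standard analysis at 725–750 nm, but cannot exclude a constant contribution, which matters when you are deliberately removing keratin.
5. Image both groups at one wavelength from 720 to 750 nm, below any upturn, collecting near 470 nm. This is a sensible first attempt rather than a validated fix.
6. Report apparent free-to-bound ratios, and do not subtract the knockdown signal from the control to estimate a keratin correction.
7. Measure oxygen consumption per cell at 72 hours, and claim a respiratory effect only if it appears there.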